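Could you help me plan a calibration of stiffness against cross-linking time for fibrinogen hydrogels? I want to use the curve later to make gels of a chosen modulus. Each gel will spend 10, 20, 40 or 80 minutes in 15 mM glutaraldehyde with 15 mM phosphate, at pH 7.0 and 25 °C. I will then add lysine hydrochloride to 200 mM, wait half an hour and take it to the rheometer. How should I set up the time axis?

Fix the quench first, because it belongs on that axis. Lysine hydrochloride brings salt, which slows formation of the yellow-brown product. In protein-free solution under your conditions, color develops fastest near 50 mM, and 200 mM lags even 20 mM. That ranking isn't established inside gels, but 50 mM is the default here. Add it from a pH 7.0 stock and allow 30 minutes at 25 °C. Expect a partial quench, with about a quarter of the glutaraldehyde left, judging by solution color. Count those minutes as cross-linking, and plot your gels at 40, 50, 70 and 110 minutes.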